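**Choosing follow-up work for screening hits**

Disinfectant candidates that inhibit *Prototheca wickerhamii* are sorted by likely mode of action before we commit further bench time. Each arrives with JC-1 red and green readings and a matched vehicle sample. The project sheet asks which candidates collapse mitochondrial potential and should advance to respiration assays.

1. Suspend sorting by ratio. Depolarizing CCCP can increase red/green in this alga, so discarding candidates with increases could eliminate those you want.
2. Rerun candidates beside vehicle and CCCP, because this reversal is thinly documented and needs checking locally.
3. Require CCCP's background-corrected ratio to sit clearly below vehicle before sorting provisionally. Otherwise, mark shifts "possible perturbation, direction unknown". Resembling CCCP does not prove collapse, since the dye may be ignoring potential.
4. Finalize assignments with a different probe that responds correctly to uncoupling, so advancement rests on a validated signal.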